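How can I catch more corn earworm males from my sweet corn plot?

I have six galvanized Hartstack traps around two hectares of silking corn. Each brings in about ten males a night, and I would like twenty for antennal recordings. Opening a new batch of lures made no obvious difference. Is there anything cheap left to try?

Put white cheesecloth around the cones and collectors, fastening it separately and keeping the entrances and funnels open. Males apparently home in on bright objects against foliage as well as on pheromone, so bare metal loses catches however fresh the lure is.

Doubling is possible, but the improvement can be much smaller or larger. Start with three traps, each paired with an identically baited bare one, and switch their places nightly. Compare the counts and each trap's percentage of its pair's nightly catch. If the cloth keeps winning, outfit all six.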